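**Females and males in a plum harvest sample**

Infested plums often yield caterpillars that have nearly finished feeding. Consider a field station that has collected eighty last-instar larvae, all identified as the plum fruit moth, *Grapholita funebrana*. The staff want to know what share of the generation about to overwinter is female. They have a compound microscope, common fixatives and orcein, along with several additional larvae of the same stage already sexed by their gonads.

Stain the Malpighian tubules and score the larvae directly for sex chromatin, counting those with the body as female and those without it as male. The body is a dark mass of W chromosome copies in the polyploid nuclei of females.

Larval age is a reason for caution in certain tortricids. In *Lobesia botrana*, a body that is plain in the third instar becomes tiny or disappears in large fifth-instar nuclei, and in *Grapholita molesta* it becomes relatively small. Younger larvae or gonad inspection are then the safer choice. The present sample, however, is *G. funebrana*, in which the body remains large and single even at high ploidy. The usual procedure is appropriate.

1. Dissect out the tubules, keeping the tissue from each larva separate and numbered.
2. Give the tissue a short fixation in Carnoy fixative, stain it in 1.5% lactic acetic orcein, and apply a coverslip.
3. Prepare the previously sexed larvae in the same way and examine them first. Females should display an obvious body and males should have none. Descriptions of each species rest on a single colony or population, and this routine control confirms the pattern locally while also testing the stain.
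4. Look through many intact nuclei from each sample animal. A body that recurs across them identifies a female, and its consistent absence identifies a male. Remake any preparation that is too pale or damaged to read.
5. Divide the number of females, F, by the number of larvae, N. With all eighty scored, the female fraction is F/80.

This fraction carries ordinary sampling uncertainty, but it requires no allowance for females concealed by their age. The station can finish the work with the larvae in hand, without returning for younger ones or holding the collection through the winter to sex the pupae.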